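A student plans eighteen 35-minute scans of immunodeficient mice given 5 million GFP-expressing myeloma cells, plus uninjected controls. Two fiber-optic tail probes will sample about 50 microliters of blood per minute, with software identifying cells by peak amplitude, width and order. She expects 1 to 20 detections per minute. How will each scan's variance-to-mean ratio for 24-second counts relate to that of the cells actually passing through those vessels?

Let's put the scales on the board. Each scan gives about 87 bins of 24 seconds, each representing 20 microliters and averaging 0.4 to 8 detections. Cells arrive, on average, every 3 to 60 seconds.

First we can ask whether the counter saturates. A cell crossing a roughly millimeter-sized field at centimeters per second gives a pulse lasting roughly 10 to 100 milliseconds. Even at 20 cells per minute, the detector is busy only about 0.3 to 3 percent of the time. Merged pulses would lower the ratio by several percent at worst, although a tight cluster would count as one event.

Could the instrument manufacture fluctuations? To raise a Poisson ratio from 1 to 2 by double counting, it would have to duplicate essentially every cell, which matching by amplitude, width and order makes implausible. Changing sensitivity adds roughly the mean count times the squared fractional variation. A 10 percent wobble therefore adds only 0.004 to 0.08, and we would need about 35 percent even in the busiest scans to add 1. That would take substantial probe movement. Bursts of false signals should show up in the uninjected mice.

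Finally, some cells will be missed. With independent detection at probability p, the measured ratio is 1 plus p times the true ratio's excess over 1. A Poisson stream stays Poisson, whereas a true ratio of 3 reads as 2.6 at 80 percent detection, or 2 at 50 percent. These losses shrink an excess but cannot create one.

We therefore expect each scan's ratio to track that of the passing cells, lying closer to 1 to the extent that cells are missed, with little instrumental inflation. A Poisson stream should read about 1, give or take roughly 0.15 for a scan this long. Ratios well above that, with clean controls, indicate real fluctuations in cell passage and probably understate them somewhat.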